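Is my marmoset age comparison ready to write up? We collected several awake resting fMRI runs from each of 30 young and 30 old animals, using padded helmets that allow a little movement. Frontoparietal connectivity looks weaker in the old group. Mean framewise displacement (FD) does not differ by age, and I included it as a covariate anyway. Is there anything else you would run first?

Yes, check how they move. You have shown only that average displacement is similar. An animal that dozes and startles can match a constant fidgeter on mean FD, yet have different connectivity artifacts.

From every FD trace, extract the mean, median, standard deviation, skewness and log maximum, plus the shape and log scale of a gamma fit. Use a maximal overlap wavelet transform to get the share of variance at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Add the three Hurst persistence estimates from MATLAB's wfbmesti.

Average within animals, z-score across them and run principal component analysis. Compare ages on the features and scores, then refit with about five components as covariates.

Most importantly, regress those components out of connectivity and see whether the features still predict what remains, using permutation-tested partial least squares. If so, add components and repeat.

The recipe comes from human scans, so check that your loadings agree across split halves. Show both models. A surviving age effect could still reflect breathing or global signal, while a shrinking one may have lost real age variance.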